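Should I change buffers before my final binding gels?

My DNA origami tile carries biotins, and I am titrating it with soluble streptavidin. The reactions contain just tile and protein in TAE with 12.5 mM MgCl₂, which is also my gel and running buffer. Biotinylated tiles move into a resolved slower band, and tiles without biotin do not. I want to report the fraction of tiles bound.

Best answer: Keep your buffer and quantify as usual. Magnesium becomes a concern in origami binding gels when zwitterionic vesicles are present, because it can attach DNA to their headgroups without any anchor. That calls for removing it throughout. Your reactions contain no lipid, so this bridging cannot occur, and the magnesium is helping to keep your tiles folded.

Report 1 − I/I₀, using the unshifted band's intensity with streptavidin (I) and without it (I₀). Reports on buffer effects differ between labs, so check a biotin-free lane at your top protein concentration in every replicate.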